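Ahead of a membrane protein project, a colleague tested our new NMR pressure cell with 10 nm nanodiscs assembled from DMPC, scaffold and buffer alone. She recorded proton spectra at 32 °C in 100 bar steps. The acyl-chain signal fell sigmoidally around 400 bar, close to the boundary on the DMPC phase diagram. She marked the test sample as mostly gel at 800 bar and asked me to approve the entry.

Such curves arise when pressure orders the lipid chains, slowing their motion and broadening their signals. The pure-lipid diagram can mislead when a protein is embedded in the disc, since it disorders nearby lipids and can delay gelation by around 600 bar. Her discs have only the scaffold around their rim, with nothing inserted in the bilayer, so no such correction applies. The ordinary estimate of 60 × (32 − 25) = 420 bar agrees with her inflection. The sample is mostly gel at 800 bar, and I approved the entry as written.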